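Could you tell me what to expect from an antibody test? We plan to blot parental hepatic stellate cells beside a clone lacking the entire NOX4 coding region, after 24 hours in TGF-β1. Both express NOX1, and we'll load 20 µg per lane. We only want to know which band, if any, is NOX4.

Deleting one of two related enzymes can mislead when you measure something that either could produce. In stellate knockouts, NOX1 can keep basal H₂O₂ high and activation intact, with unchanged expression but more of its partner p22phox. Not every lab sees this, so it needs checking before anyone interprets a fibrotic phenotype.

It may well happen in your clone, but your question concerns the NOX4 protein itself, which no amount of NOX1 activity can restore. A true NOX4 band should appear in the parent and vanish in the knockout. Any band that persists contains something else.

Run the lanes side by side with a loading control and equal exposure, and look for a band of appropriate size that disappears completely.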